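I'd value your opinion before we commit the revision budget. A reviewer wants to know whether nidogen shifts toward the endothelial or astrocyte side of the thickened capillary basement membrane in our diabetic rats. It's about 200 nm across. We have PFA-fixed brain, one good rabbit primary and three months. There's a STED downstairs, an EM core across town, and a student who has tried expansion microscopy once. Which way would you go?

I'd put the money into immunogold at the EM core. You need to see both faces of a 200 nm layer, and EM shows them without extra markers, with gold lying within about 20 to 30 nm of the epitope. STED in tissue and standard fourfold expansion typically resolve 50 to 80 nm, which could miss a modest shift.

Ask the core for on-section labeling, using Tokuyasu cryosections if they cut them routinely, or LR White without osmium otherwise. PFA-fixed brain should be adequate, provided it hasn't been frozen without cryoprotection. Avoid pre-embedding labeling, since uneven penetration could create the very gradient you're testing.

Spend the first three weeks on a pilot with one control and one diabetic rat. Try the primary at your fluorescence concentration and at three and ten times that, with 6 or 10 nm gold and a matched rabbit IgG control. Gold secondaries can label basement membrane sparsely even on cryosections that fluoresce well, probably through poor access. So also try three layers: primary, unconjugated goat anti-rabbit, then anti-goat gold, blocking with IgG-free BSA and no goat serum. The bridge adds up to 10 to 15 nm of uncertainty, so keep it only if you need the particles. Commit the rest of the budget once basement membrane labeling is clearly above background.

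For the study, aim for about five rats per group, with 10 to 15 capillaries and a few hundred particles each. Have someone blinded photograph true cross sections and express each particle's position as a fraction of the distance from endothelial to astrocyte membrane, so thickening alone doesn't look like a shift. Score stretches containing pericytes separately, and use the rat as your statistical unit.

If the pilot fails, go to STED, with GLUT1 and aquaporin-4 antibodies from other species marking the two sides, and tell the reviewer what size of shift you could have detected. I'd skip expansion, because proving that diabetic and control matrix expand equally could take your whole three months.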